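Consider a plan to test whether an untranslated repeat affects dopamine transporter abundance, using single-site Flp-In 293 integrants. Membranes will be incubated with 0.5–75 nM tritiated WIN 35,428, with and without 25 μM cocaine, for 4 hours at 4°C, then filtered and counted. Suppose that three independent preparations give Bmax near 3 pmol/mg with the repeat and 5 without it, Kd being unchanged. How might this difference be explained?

Let's separate the two numbers. Bmax counts binding sites, while Kd reports their affinity. We have about 40% fewer sites with the same affinity, and an untranslated repeat leaves the protein sequence alone.

Could the assay manufacture that gap? With a Kd of roughly 10–20 nM, our top concentration occupies about 80–90% of sites, enough to constrain the fit. Four hours should allow equilibration, and cocaine defines nonspecific binding in both lines. Ligand depletion or dissociation during washing would have to affect one line much more than the other, which is unlikely with the same protein handled identically.

Could the lines differ for another reason? Random integration could easily produce this difference, but Flp-In places the constructs at the same locus under the same promoter. Some clonal variation remains, and repeat membrane preparations from one clone wouldn't reveal it. Still, it would have to sustain a 1.7-fold difference, so it is a less likely explanation for correctly targeted integrants.

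Our best reading is that the repeat lowers the abundance of binding-competent transporter in these cells. It most likely shortens the mRNA's life or reduces its translation, perhaps through RNA structure or by recruiting RNA-binding proteins or microRNAs. Altered transcription or RNA processing is also possible. Binding alone can't distinguish these, so we would measure transporter mRNA next. A similar 40% fall would point to RNA production or stability, which a decay time course could separate, whereas unchanged mRNA would point to translation.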